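A microbiologist would naturally assume that protease added to intact bacteria removes only surface proteins. But some engineered proteins make the envelope leaky, so internal molecules disappear too and surface display is overestimated. The customary control protein can survive, possibly because it is harder to reach.

A biochemist may equally assume that gel filtration merely sorts complexes by size. Yet salt and dilution can undo a partnership based on opposite charges, making real partners seem indifferent to each other. Both methods cause a loss that is then read as biology.

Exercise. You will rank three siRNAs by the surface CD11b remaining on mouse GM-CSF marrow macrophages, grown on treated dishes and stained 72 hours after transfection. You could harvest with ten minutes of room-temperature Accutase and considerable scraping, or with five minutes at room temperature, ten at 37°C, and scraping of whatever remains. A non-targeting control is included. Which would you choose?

Solution. The experiment measures a disappearance after a step that could itself cause one. Such steps seldom confine themselves to their targets, and vulnerable components suffer most. Accutase corresponds to the protease or column, and CD11b to the unintended casualty. Remaining protein would be underestimated, and since groups need not lose equal signal, normalising to the control may not rescue the ranking.

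Choose the first harvest. That warm Accutase lowers CD11b staining, probably by proteolysis, is a particular fact about these cells, as is its preservation after ten minutes at room temperature. Time the ten minutes, transfer loose cells to cold medium with 10% serum, gently scrape the others and pool. Never prolong digestion to save scraping. Confirm that live-cell intensity matches that of a parallel dish harvested with ice-cold EDTA.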